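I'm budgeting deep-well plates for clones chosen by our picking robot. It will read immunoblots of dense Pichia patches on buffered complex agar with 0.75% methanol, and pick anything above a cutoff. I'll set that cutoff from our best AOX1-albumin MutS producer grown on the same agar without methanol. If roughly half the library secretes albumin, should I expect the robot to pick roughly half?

It could pick almost nothing. An albumin-secreting MutS strain can stain as darkly on that agar without added methanol as with 1%, so your cutoff may sit at full positive intensity.

Put an empty-vector strain on each membrane and have the robot pick patches clearly darker than that. Your uninduced producer qualifies as a blank only if it is no darker than the empty-vector strain on a sealed 0% plate incubated away from methanol vapor. Score one pilot membrane against the empty-vector patch, and order plates from that hit rate.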